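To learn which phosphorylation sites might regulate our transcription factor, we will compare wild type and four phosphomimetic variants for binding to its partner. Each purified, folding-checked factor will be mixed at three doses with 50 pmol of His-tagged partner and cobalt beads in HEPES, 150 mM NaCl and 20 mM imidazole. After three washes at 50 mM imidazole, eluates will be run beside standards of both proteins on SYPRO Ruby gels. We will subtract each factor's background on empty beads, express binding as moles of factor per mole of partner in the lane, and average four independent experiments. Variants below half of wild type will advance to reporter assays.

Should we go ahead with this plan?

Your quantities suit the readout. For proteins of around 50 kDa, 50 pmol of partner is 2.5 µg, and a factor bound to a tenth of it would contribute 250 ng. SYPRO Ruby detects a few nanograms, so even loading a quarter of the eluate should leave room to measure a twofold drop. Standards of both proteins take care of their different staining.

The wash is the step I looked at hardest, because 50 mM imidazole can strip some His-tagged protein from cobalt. You have signal to spare, so the issue is whether every tube loses the same share apart from chance. Your ratio assumes that binding has no influence on that share, and none of the planned controls is aimed at this. Binding could conceivably help the partner stay on, by clustering tags or changing its shape.

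Suppose wild type left 10 pmol of factor with 20 pmol of partner, and a variant left 3 with 10. The variant would have recovered 30% as much factor, yet it would score 60% and be dropped. I cannot say whether your proteins behave this way, but averaging would not remove the error.

I would therefore select variants on background-subtracted factor recovered from the same 50 pmol input, comparing equal portions of eluate at each dose. Run a lane of partner alone as well, and report the partner bands separately. Quote the per-partner ratio only if those bands match that lane, within scatter, across doses and variants.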